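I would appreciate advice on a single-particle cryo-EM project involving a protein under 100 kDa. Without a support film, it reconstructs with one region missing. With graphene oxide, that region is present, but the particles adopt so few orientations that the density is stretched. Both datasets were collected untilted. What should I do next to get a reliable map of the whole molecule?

Strip the dominant partial classes from your full unsupported stack, then repeatedly classify what remains in 2D using more classes. A truncated average can mask intact molecules whose views complement those on graphene oxide, and 3D classification may isolate them poorly. Retain classes with secondary structure and the missing region, however small. Support for this approach is narrow, so count the survivors and compare orientations before refining them with your graphene oxide particles. Only if the needed views fail to appear should you test 30–35° tilting. It loses signal and has mixed results, but can benefit small proteins.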